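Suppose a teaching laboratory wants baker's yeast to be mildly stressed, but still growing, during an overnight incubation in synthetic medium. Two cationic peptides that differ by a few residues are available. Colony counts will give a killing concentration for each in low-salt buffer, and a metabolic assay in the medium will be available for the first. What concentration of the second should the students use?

The usual calculation borrows the first peptide's medium-to-buffer ratio, but it assumes something that nobody has measured. For any peptide, write M = R × B, where B is the buffer killing concentration and M is the inhibitory concentration in medium. B reflects the peptide acting in buffer. R absorbs everything that changes in culture, including how that particular peptide responds to the medium. Knowing R for one therefore does not fix it for another.

For two cecropin D relatives in dilute Candida albicans cultures in RPMI, R is about 1 for one and about 30 for the other. This is established only for that pair and one strain, so baker's yeast needs its own measurement.

Finding R requires M, so measure M directly. Dilute each peptide in twofold steps above and below B, using the class's medium, inoculum and incubation time. Locate 90% inhibition of XTT reduction relative to untreated cells, then test lower doses with Sytox Orange, subdividing steps if necessary. Give the students each peptide's own partly inhibitory dose that leaves most membranes intact.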